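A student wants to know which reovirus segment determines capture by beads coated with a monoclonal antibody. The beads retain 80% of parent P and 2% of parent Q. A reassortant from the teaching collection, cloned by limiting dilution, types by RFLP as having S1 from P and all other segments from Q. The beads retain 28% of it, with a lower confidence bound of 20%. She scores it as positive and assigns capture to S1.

Such genotypes come from growing whatever particles landed in a well and then sampling a few restriction sites in their descendants.

Question 1. What could her typing have missed?

The well may have received a second reassortant carrying other P segments, whose bands were too faint to score. The stock may also carry mutations that change binding.

Question 2. How large a hidden population would explain the capture?

Captured fractions add, so f = (observed − low)/(high − low). Her lower bound gives (20 − 2)/(80 − 2), or about 23%. Digests can overlook that much, and it is borderline for Sanger sequencing. She can discount it only if known parental mixtures show that she detects clearly smaller shares of each segment.

Question 3. What would justify naming S1?

She should sequence every segment of the tested passage and both parents, inspecting traces for double peaks and new substitutions. She should then plaque-purify and retype and retest several subclones. Independent and reciprocal reassortants address mutations that subclones share. Capture must follow S1 throughout these verified clones.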